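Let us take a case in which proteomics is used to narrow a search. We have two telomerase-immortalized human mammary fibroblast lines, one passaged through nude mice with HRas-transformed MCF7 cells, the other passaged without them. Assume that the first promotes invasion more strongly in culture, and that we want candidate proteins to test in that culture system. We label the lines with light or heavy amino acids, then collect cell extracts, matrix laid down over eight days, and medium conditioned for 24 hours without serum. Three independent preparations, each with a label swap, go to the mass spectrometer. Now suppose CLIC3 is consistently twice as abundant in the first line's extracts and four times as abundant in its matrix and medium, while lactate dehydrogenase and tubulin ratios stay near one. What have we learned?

Your CLIC3 starts in two immortalized, mouse-passaged lines, and that history could have altered how much they make or release compared with fibroblasts in patients. However, both lines share those treatments, and you want candidates for the invasion difference between these very cultures. Even if the CLIC3 difference arose during their derivation, it could still drive that behaviour. Representativeness would matter for a later claim about patients.

Next, the protein incorporates label and is extracted, digested and measured. Once light and heavy samples are mixed, losses affect both forms alike. Incomplete labelling or unlabelled serum contaminants could skew a ratio, but would not consistently favour the same line after a label swap.

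On its way outside, CLIC3 could simply spill from damaged cells, particularly during 24 hours without serum. With twice as much inside, equal leakage would give a twofold difference outside. Reaching fourfold would take about twice as much leakage from the first line, which should also raise lactate dehydrogenase and tubulin. Their ratios stay near one, so extra lysis is a poor explanation. Once outside, CLIC3 can remain soluble or lodge in matrix, and since both pools rise, a shift between them doesn't explain the result either. The eight-day matrix also shows that the difference extends beyond the brief conditioning period.

You have learned that the more invasion-promoting line contains about twice as much CLIC3 and accumulates about four times as much in its matrix and medium, consistent with preferential release or greater persistence outside the cell. That makes CLIC3 a sound candidate for your culture system. Whether it contributes to invasion is the next experiment: deplete it from the first line, add it back, and see whether supplying it to the second line's cultures increases invasion.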